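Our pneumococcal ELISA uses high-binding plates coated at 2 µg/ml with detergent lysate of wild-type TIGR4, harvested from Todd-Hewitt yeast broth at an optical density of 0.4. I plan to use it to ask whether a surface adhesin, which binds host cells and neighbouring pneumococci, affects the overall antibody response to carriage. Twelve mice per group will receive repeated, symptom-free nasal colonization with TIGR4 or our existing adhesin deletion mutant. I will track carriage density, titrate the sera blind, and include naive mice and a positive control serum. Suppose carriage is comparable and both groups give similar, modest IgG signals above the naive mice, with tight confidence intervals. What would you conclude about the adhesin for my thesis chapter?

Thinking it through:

Comparable carriage makes unequal bacterial exposure an unlikely confounder, and blind titration with tight intervals argues against noise or saturation hiding a large difference. The wild-type coating could detect antibodies to the adhesin itself, which the mutant group would lack, but one protein is a small share of a lysate and should barely move the total.

What else reaches the plate matters more. The lysate comes from free-floating cells growing exponentially in rich broth, whereas pneumococci in the nasopharynx live largely in attached aggregates and biofilms, with a substantially different protein profile. Antibodies against antigens made mainly in that state would find little to bind and would be washed away. The remaining signal would come from antigens shared between broth growth and carriage.

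That gap bears directly on this mutant. An adhesin that binds neighbouring pneumococci helps to build aggregates, so deleting it could change the growth state, and the antigens presented, without changing the number of bacteria recovered. Wild-type carriers might then make considerably more antibody to biofilm antigens while both groups respond equally to the shared ones. Similar, modest signals would follow, just as they would if the adhesin had no effect. Naive mice and the positive serum show that the assay detects antibody, but cannot show that the coating represents carriage.

The supportable conclusion is that deleting the adhesin made little or no difference to serum IgG against broth-grown TIGR4 lysate. Extending this to the overall antibody response risks a false negative. The blind spot is quite likely, although whether it hides a real difference is unknown. Before making a broader claim in the chapter, titrate the same sera against lysate of biofilm-grown TIGR4, alongside the present coating at equal protein concentration. A difference there would indicate that the adhesin shapes the response, while agreement on both coatings would make a much stronger case that it has little effect on serum IgG.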